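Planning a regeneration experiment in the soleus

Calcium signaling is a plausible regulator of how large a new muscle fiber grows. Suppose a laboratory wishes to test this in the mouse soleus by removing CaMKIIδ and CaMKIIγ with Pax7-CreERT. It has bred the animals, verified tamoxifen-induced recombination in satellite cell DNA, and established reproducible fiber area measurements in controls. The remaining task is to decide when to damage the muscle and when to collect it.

Injure the muscle once to deplete the kinase, verify that it is gone, and take the main measurement after injuring it again. Delay alone is undependable, since satellite cells at rest may carry old CaMKII for a quarter of a year or longer. Regeneration makes them divide, which should thin out that supply while building fibers from recombined nuclei.

All animals, Cre-only controls included, follow one calendar. Tamoxifen begins at four weeks of age, with six consecutive daily doses followed by weekly doses until experimental week 8, when cardiotoxin is injected. At week 16, a parallel cohort provides myoblasts from the repaired muscle for western blotting, along with baseline fiber sizes and Pax7-positive cell counts. If the blot establishes protein loss, the remaining animals are reinjured in the same soleus. Whole sections are measured 14 days afterward.

Any deficit is likely to be modest and cannot be assigned specifically to stem cells, because the fibers are now mutant too. Support for this design is limited, and the soleus may behave differently from other muscles. A pilot should therefore include a blot of freshly isolated satellite cells after tamoxifen.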